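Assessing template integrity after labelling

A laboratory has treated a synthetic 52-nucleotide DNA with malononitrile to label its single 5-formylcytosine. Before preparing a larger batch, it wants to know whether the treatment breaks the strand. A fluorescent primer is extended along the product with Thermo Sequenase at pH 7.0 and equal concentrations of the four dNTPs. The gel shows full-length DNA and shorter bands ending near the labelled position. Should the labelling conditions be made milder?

Counting the short bands as broken templates could condemn a sound preparation, because intact templates give such bands too. At pH 7.0, this polymerase inserts either A or G opposite the adduct, and it pauses after A. Supplying extra dATP because the adduct "reads as T" would increase the apparent damage.

Repeat the extension with less dATP and more dGTP. Use 37.5 µM dATP, 150 µM dGTP and 75 µM each of dCTP and dTTP. Incubate 3 pmol primer, 4 pmol template and 2 U enzyme in 10 µL at 60 °C for two hours, since insertion at the adduct is slow.

Compare short with full-length product. Signal that moves into the full-length band came from pausing. If strong bands persist, lower the dATP:dGTP ratio further, watching for new stops caused by dATP shortage.

Some pausing may survive, and the recipe has only qualitative support from short synthetic templates. Before changing the labelling chemistry, therefore, look for cleavage directly by running the template itself on a denaturing gel.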